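A selection marker can be weakest in exactly the cells that have changed most. I've been reading about microglia, the brain's immune cells, which are routinely picked out by surface CD11b. When they develop without the actin regulator Arp2/3, a subset loses much of that marker, for unproven reasons. Ordinary selection risks discarding them, so tissue needs checking with an independent label.

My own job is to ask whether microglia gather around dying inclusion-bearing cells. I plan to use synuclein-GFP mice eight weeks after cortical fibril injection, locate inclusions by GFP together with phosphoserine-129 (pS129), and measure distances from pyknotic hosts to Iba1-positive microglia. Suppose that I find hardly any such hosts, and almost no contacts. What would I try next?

I'd question the search before the hypothesis, since I'm relying on pS129 as those sorters rely on CD11b. A small subset of inclusions lacks pS129 and often accompanies pyknotic nuclei, and microglia-associated inclusions are usually negative too. This is also unexplained, so I can claim only a shared pattern. Still, I could wrongly decide that little is dying and that microglia ignore it.

Accepting dimmer staining wouldn't recover inclusions with none. I'll choose fresh fields with pS129 switched off, call inclusions by intense, compact or flame-shaped GFP, and score pyknosis, contacts and pS129 afterwards. Anti-GFP staining in another channel should distinguish real negatives from autofluorescence. I'll also run GFAP and NeuN on adjacent sections and tally hosts separately, because long-surviving astrocytes may dominate by eight weeks, while affected neurons last only about a week.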